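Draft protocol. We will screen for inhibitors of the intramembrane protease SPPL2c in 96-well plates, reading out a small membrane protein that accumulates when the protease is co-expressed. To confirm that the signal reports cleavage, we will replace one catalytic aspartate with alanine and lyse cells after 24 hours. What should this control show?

Comments. The control assumes that one alteration removes one property. Properties often rest on shared parts and vanish together, so the intended one gets too much credit. In simulated neural networks, shuffling connection strengths erases learned wiring but probably also destabilises firing, which exaggerates the wiring's importance.

SPPL2c's aspartates can also bind and protect an uncleaved partner. Expect the signal to fall whether it depends on cutting or on that protection, with either aspartate mutant. You could therefore validate a screen that doesn't report cleavage. Before screening:

1. Add a mutant in the conserved PAL motif, which leaves both aspartates intact. Confirm normal expression and localisation, and no cleavage of a known substrate.
2. Compare partner levels with empty vector, wild type and each mutant.
3. Measure binding by co-immunoprecipitation, correcting for the partner recovered.
4. Proceed if all inactive mutants lose the signal but still bind. If all lose binding too, the readout remains unvalidated. If the PAL mutant keeps the signal, screen on a known substrate instead.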